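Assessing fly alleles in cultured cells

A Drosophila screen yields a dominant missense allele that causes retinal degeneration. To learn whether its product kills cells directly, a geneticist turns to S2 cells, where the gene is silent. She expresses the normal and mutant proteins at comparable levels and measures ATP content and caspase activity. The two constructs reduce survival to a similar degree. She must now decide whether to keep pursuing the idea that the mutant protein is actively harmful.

A silent gene does not guarantee that its function is absent. S2 cells may express a paralog, a related gene that does the same work. The normal construct could then kill by supplying too much of an ordinary activity, while the mutant kills by an abnormal one. A survival assay scores both alike.

To separate them, search FlyBase for paralogs and measure their expression in the laboratory's own stock. If one is abundant, treat cultures with double-stranded RNA against it or with an irrelevant control RNA. Once the protein is depleted, transfect each culture with empty vector, normal construct or mutant construct. Verify equal expression and healthy vector controls. Express every reading as a fraction of the vector reading under the same RNA, and ask across independent repeats whether depletion widens the gap between alleles.

An inactive protein should behave like vector. A mutant that keeps killing after the normal protein has become harmless has therefore probably gained a toxic function. This reasoning rests on limited evidence from human cells, so check it with a nonoverlapping RNA and then in the fly.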